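This method is for finding compounds or gene deletions that rescue stationary-phase yeast from death in glucose without other nutrients. In the auxotrophic Saccharomyces cerevisiae strain BY4741, the conventional 2% glucose (110 mM) can hide about three logs of protection seen at 10 mM. Wild-type survival gives little warning, falling by roughly four to five logs over three days at either dose.

Deleting YCA1, STE20 or NUC1, or adding 110 mM proline or urea, protects strongly in 10 mM glucose but scores as negative in 2%. Other rescuers, including glutamate and AIF1 deletion, protect at both doses, so a working positive control does not rule out missed hits.

High glucose may trigger a different kind of death that bypasses the pathways needed at low glucose. Alternatively, it may deliver a stronger or longer dose of the same injury.

Screen at the lowest fully killing dose, 10 mM (1.8 g/L) in this system, and run 110 mM alongside it. One setup uses cells grown for 48 hours in YPD at 30°C, washed twice and suspended at OD600 1.3 in unbuffered 2% sorbitol plus glucose. Count colonies at the start and after 72 hours of shaking at 37°C.

One way to test nitrogen sources is at 1, 10 and 110 mM, or at 1, 5 and 10 mM for arginine, which inhibits growth from 10 mM. Include glucose-free controls, bearing in mind that a compound toxic alone can still protect, as urea does.

Calculate survival as S = final CFU / initial CFU, and protection as log10(S_test / S_control), using unsupplemented wild type at the same glucose dose as the control. Compare protection between doses directly, with confidence intervals, since a nonsignificant result can conceal partial rescue. Measure glucose in the low-dose supernatant to rule out exhaustion.

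The dose effect is established for stationary-phase BY4741 under these conditions. With other strains, growth phases, densities, temperatures or media, include both a low and a high dose as a cheap precaution. One way to choose the low dose is to titrate wild type at 0, 2, 4, 6, 8, 10 and 110 mM and take the start of the killing plateau, checking that it is not your plating detection limit. Before repeating a large screen in such a system, test a few dose-sensitive rescuers, such as YCA1 deletion and 110 mM proline, at both doses.

Using 2% alone is reasonable when you want only rescuers that withstand high glucose. Otherwise, run both doses, and retest any negative from 2% at the low dose before calling the compound inactive or the gene dispensable.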